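Native mass spectrometry lets biochemists watch enzymes build iron-sulfur clusters, by spraying the reaction straight into the instrument. The customary spray buffer, ammonium acetate, gives clean spectra but slows the assembly, possibly because acetate competes for iron. Ammonium formate interferes less.

Fungal geneticists meet something similar when putting DNA into wall-free Ilyonectria cells. Plenty of sugar is included to stop the cells bursting, yet with the usual sorbitol the procedure can nearly fail where mannitol succeeds. Nobody knows why. In both fields, an ingredient chosen for a supporting job is abundant enough to govern the outcome.

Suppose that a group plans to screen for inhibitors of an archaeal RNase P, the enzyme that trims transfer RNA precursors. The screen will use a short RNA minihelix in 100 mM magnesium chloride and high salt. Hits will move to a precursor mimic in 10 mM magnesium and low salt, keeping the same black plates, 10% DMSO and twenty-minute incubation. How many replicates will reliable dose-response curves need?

A tenth of each well is solvent, inherited without question, like the acetate and the sorbitol. At that abundance even feeble interactions can hold back a reaction. If cleavage barely rises above background, replicates will mostly measure noise, and good hits may be discarded.

For an archaeal enzyme this is only a suspicion, but a bacterial RNase P can tolerate 30% DMSO with a minihelix in high magnesium and salt, and only about 2% with a precursor mimic at lower levels. So first run the follow-up reaction at 0, 0.5, 1, 2, 5 and 10% DMSO, accepting only levels that match the solvent-free initial rate. If the doses need more, concentrate the stocks or dissolve fresh compound in PEG 200, a liquid polyethylene glycol, checking solubility and titrating it likewise. Then choose a time within the linear phase, and set the replicate number from the scatter in that final solvent.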